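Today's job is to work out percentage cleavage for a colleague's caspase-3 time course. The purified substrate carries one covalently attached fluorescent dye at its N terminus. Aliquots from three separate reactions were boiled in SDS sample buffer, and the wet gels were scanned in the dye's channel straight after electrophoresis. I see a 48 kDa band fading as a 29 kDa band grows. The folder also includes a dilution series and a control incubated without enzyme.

Before I add a parent and a fragment together, I want to know whether they give comparable signal per molecule. On a Western they might not, since an antibody can detect two forms very differently even when both retain its epitope. There I would need an independent measurement of the same fragments before calling signal shares molecular shares.

These scans record a covalent dye directly in the gel. Each intact molecule has one dye, and each cut leaves that dye on one N-terminal product. No antibody binding or membrane transfer stands between the molecules and their signal, so ordinary band fractions are the right calculation.

First, I will open the original scans, check for saturated pixels, and use the dilution series to confirm that the bands are within the linear range.

Second, I will integrate both bands in every lane and subtract local background in the same way throughout.

Third, I will calculate percentage cleaved = 100 × F/(F + U), where F is the 29 kDa signal and U is the 48 kDa signal. I will not divide by mass, because the label already counts molecules. The other piece of the substrate is unlabeled, so each cleavage is counted once. Small loading differences cancel within each lane.

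Fourth, I will look at the control without enzyme for any product that was already present or formed on its own. I will also check that F + U stays roughly steady over time, as it should if one labeled form simply becomes the other.

Finally, I will calculate the percentages for each reaction separately and plot their mean and standard deviation against time, with the individual points shown. The legend will say that the values come from in-gel fluorescence and describe purified substrate under these reaction conditions. I can finish this today with the files I have.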